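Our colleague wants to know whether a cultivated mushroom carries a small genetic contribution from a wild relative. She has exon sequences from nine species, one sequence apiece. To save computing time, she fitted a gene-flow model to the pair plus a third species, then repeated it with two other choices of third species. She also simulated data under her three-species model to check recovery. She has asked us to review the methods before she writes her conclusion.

These checks cannot secure a weak signal from single sequences. Triplets can agree yet conflict with larger analyses, and her simulations omit whatever her model omits. She should run bpp on all nine species and on sets of about five that include lineages with major gene flow elsewhere, fitting each both with and without those events. Either change can create or erase decisive support for a few percent. She can claim introgression if support survives throughout, including with all nine. Conflicting verdicts should be reported as unresolved, with neither side presumed right.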